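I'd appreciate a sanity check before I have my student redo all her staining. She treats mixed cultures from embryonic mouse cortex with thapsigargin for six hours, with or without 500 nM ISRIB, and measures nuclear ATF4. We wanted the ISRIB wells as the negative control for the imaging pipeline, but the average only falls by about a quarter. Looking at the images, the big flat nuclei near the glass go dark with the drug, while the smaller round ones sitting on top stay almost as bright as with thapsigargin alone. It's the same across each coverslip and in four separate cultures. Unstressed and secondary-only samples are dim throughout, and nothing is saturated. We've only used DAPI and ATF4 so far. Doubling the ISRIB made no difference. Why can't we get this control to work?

Don't have her redo the staining. The ISRIB is working, and you most likely have two cell types responding differently. In thapsigargin-stressed cortical cultures, ISRIB can suppress ATF4 in glia yet leave it nearly intact in neurons, even while partly restoring their protein synthesis. The big flat nuclei are probably astrocytes and the small round ones neurons, so the average hides strong suppression in one population and very little in the other. Four consistent cultures and clean controls argue against a staining fault.

Neurons don't always behave this way, so check it in yours. First, split the existing measurements by nuclear area and DAPI intensity. Then counterstain spare or recoverable coverslips for NeuN or MAP2, plus GFAP, to confirm the identities, since shape alone is only suggestive. In the next culture, add thapsigargin plus the PERK inhibitor GSK2606414 (2 µM), which acts upstream of eIF2α phosphorylation and should darken both populations. If neurons stay bright, consider calcium disturbance and glutamate release sustaining ATF4 by another route, and check the antibody with Atf4 knockdown.

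Why neuronal ATF4 can resist ISRIB is unsettled. ISRIB stabilizes active eIF2B, but enough phosphorylated eIF2α overrides it, and more drug won't help, which fits your doubling result. Neuronal eIF2B may also be regulated differently.

If you want to pursue it, try about 10, 30, 100 and 300 nM thapsigargin alongside your current dose, for two and six hours, with and without 500 nM ISRIB. If the neurons become sensitive under milder stress, that favors the override explanation. Phospho-eIF2α staining in parallel would help support that. If they resist even when ATF4 is only modestly induced, try tunicamycin at around 1 µg/mL, which stresses the ER without directly emptying its calcium stores. Suppression there would point toward calcium. To see whether ISRIB is restoring their translation, label for the last 30 minutes with 50 µM homopropargylglycine in methionine-free medium and detect by click chemistry, with a cycloheximide control.

For the pipeline, use unstressed wells as the negative control and report each cell type separately, because otherwise the proportion of glia will shift your average between preparations. If you need a stressed negative, use the PERK inhibitor wells, or add cycloheximide with the thapsigargin to block new ATF4 synthesis. The ISRIB wells already work as a control for the flat cells.

Do tell your student that her data look sound, and that a difference this reproducible may deserve a figure of its own.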